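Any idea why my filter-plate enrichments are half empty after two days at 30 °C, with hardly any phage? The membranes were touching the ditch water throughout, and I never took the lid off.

My best bet is that the lid alone isn't enough. Loosely covered wells can lose liquid and yield less phage even while touching the water. Press adhesive PCR film firmly onto every well rim, keeping pressure off the membranes, and avoid vents or breathable film. Phages still diffuse in from below, and the restricted air doesn't usually prevent enrichment, though check that your host grows.

The loss could be drainage, evaporation or both, and sealing should help with either. If the broth stands higher than the ditch water outside, that small pressure can push liquid out through the membranes. Evaporation hits edge and corner wells hardest, whereas drainage is fairly even.

To check the fix, put food dye in a few wells of a spare sealed plate and run it overnight beside a lidded filter plate with the same volumes. Compare the levels, which the dye makes easier to see. If sealed wells still shrink, fix the seal first. Then support the plate so that the inside and outside levels are about equal, keeping the rims well clear, or use less broth if it can't sit that deep. Keep it in a closed box lined with wet towels, away from the incubator fan.

If the volumes hold but phage remain scarce, add a known phage to a separate tray to check that it gets through. If it does, try fresh water from another site, or a flask enrichment with equal volumes of filtered ditch water and double-strength broth.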